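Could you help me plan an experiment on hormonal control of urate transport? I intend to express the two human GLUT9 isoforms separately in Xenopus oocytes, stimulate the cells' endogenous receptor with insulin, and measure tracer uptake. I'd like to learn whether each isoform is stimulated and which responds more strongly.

Most people would begin by adding insulin in ND96. They would find GLUT9b in the lead and GLUT9a apparently unresponsive. That result is real for ND96, but removing its 2 mM K⁺ lets insulin raise GLUT9a uptake to about three times basal, and the fold-change order flips.

Use ND96 while the proteins are being expressed. On assay day, make a batch with the KCl replaced by NaCl, bringing NaCl to 98 mM, and adjust it to pH 7.4. Set up six groups: GLUT9a, GLUT9b and water-injected oocytes, each with and without 1 μM insulin. Carry out treatment and uptake in the K⁺-free solution near 25°C.

After subtracting the appropriate water group, call untreated uptake B and insulin-treated uptake I. Calculate I/B and I − B. You need both because GLUT9b's baseline in this solution is close to triple GLUT9a's, so a smaller ratio need not mean less additional urate.

When you write up which responds more, specify the measure and say that the ranking was obtained in unphysiological, K⁺-free medium.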